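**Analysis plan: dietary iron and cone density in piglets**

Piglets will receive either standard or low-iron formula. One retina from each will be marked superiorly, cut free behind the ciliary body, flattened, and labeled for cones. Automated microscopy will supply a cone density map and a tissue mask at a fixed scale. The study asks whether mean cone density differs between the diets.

The primary outcome will be each piglet's mean density over the retinal territory present in every specimen. Cones are sparser peripherally, so variable trimming would inflate whole-mount averages and reduce totals, possibly unequally between diets.

Each pixel will be assigned its distance from the optic disc and its angle from superior, with left eyes mirrored. To close relief cuts, we will group pixels into narrow rings, sort them by angle, delete the cut gaps, and arrange each ring as a centered row with its density values. Holes and folds will stay in position as missing data. All masks will be registered at the disc and intersected. Each map will be averaged over that intersection, and the diet difference will be reported with a confidence interval.

Supporting analyses will compare whole-mount density and missing area, defined as the union of all masks minus the individual mask. We cannot predict the size of the bias, so both density estimates will appear together. Margins will be examined to distinguish trimming from reduced growth or shrinkage. No inference will extend beyond the intersection.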